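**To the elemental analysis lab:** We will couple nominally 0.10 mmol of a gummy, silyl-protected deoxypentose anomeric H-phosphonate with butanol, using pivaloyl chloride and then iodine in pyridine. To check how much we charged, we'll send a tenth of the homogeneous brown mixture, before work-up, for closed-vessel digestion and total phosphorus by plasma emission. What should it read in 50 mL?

**Reply:** The colour is no concern, since we measure atomic emission after digestion. More interesting is the huge excess of solvent, which lets weak chemistry compete. DMSO, for example, crowds a dye out of its molecular host in some fluorescence assays through numbers alone.

Your pyridine may likewise displace the phosphorus group, forming an N-glycosyl pyridinium salt. Where diester yield is the question, that calls for 2,6-lutidine in both stages and a day's coupling.

But displaced phosphorus stays in the flask, and you are sampling before any separation. We count it whatever it is attached to. Send the pyridine mixture as planned, and expect about 6.2 mg/L if your nominal charge is right.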